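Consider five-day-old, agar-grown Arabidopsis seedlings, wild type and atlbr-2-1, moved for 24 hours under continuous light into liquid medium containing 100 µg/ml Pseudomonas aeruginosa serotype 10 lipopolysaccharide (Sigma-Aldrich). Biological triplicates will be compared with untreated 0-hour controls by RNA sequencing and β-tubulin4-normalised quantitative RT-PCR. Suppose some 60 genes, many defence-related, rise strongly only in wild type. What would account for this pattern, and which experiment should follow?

Commercial LPS can carry protein, peptidoglycan, nucleic acids and free hydroxy fatty acids. At 100 µg/ml, even 1% contamination supplies 1 µg/ml of other material, enough for a potent elicitor to induce defence genes.

However, both genotypes receive the same preparation, and the mutation affects an LPS-binding protein, leaving the receptors for those other elicitors in place. An independently sensed contaminant should induce genes in both, as should the transfer into liquid, and those genes would drop out of a wild-type-only list. To explain this pattern, the contaminant would itself have to depend on AtLBR-2. That is conceivable for an associated lipid, but less economical than an LPS-binding protein mediating a response to the abundant LPS. Impurity therefore matters much more for the full list of induced genes than for this subset.

The best explanation is that AtLBR-2 is needed for a branch of the LPS response comprising these roughly 60 genes, plausibly by binding LPS and helping deliver it to the perception machinery.

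The next experiment is complementation. Restore AtLBR-2 under its own promoter in the mutant, then measure several of the strongest responders by quantitative RT-PCR in wild-type, mutant and rescued seedlings after 24 hours with LPS or medium alone. LPS-dependent induction should return in the rescued line, tying the defect to AtLBR-2.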